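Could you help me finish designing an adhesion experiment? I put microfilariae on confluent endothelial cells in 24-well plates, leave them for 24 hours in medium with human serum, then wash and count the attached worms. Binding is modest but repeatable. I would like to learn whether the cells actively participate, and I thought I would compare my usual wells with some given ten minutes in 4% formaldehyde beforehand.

Make your inactive control with sodium azide on unfixed cells, and verify that it stays inactive. Formaldehyde can boost adherence at least tenfold, apparently by altering the surface, whereas azide tends to leave it near the live level. The evidence is limited and other groups' results are mixed, so compare the treatments in your own system.

1. Titrate azide upward to the lowest dose that shuts down metabolism while preserving confluence. Respiratory inhibition normally takes millimolar concentrations, so do not trust a micromolar recipe untested.

2. Treat for two hours at 37°C, then rinse five times with warm phosphate-buffered saline.

3. Measure metabolism and coverage in companion wells after rinsing and at 24 hours. This matters most, because inhibition can reverse and recovered cells would wrongly suggest that activity is irrelevant. Confirm normal worm movement to check for residual azide.

4. Run live, azide-treated and coated cell-free wells together. High cell-free counts may mean that damaged worms are sticking to plastic.

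5. Use identical serum throughout. Complement C3 promotes attachment, and heat inactivation reduces it.

6. Treat your formaldehyde wells as a separate surface experiment. Pilot the worm number so that live counts exceed background while fixed wells stay countable with plenty of worms unbound. Neither gentler fixation nor quenching is a proven remedy.

7. Set an equivalence margin beforehand, and base the number of independent experiments, n, on the azide comparison. Calculate d = ln(treated count/live count) for each. Obtain the 90% interval from exp[mean(d) ± t × SD(d)/√n], with n − 1 degrees of freedom.

If the azide interval fits inside your margin, ongoing endothelial metabolism is unnecessary. A nonsignificant difference alone cannot show that. Reduced binding with intact cells and worms suggests active participation, while a rise only in fixed wells implicates fixation chemistry.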